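Reading a healthy-looking cell layer as uninfected is an easy mistake when titrating mild Newcastle disease virus. Some cells support infection with hardly any visible damage, so positive wells are missed. In general, an assay undercounts an activity if the signal needs a further event that need not accompany it.

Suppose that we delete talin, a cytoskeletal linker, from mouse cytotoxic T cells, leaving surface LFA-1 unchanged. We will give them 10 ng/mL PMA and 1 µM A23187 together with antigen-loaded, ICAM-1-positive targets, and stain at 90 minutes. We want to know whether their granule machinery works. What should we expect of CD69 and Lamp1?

Once more, the signal rests on something beyond the activity in question, so a working system can score as negative.

| Part | Virus assay | T cell assay |
|---|---|---|
| Activity sought | Infection | Ability to secrete |
| Signal | Damaged layer | Strong Lamp1 |
| Further requirement | Cells that show injury | Integrin contact |
| False conclusion | No virus | Broken exocytosis |

Expect strong CD69 but reduced Lamp1, which would understate secretory ability. The analogy cannot supply the reason, which is particular to these cells: the drugs alone elicit only modest secretion, and the extra elicited by targets can depend on integrins, which talin couples to actin.

An unrescued defect therefore need not lie in the granules. This pattern is not seen in every laboratory, so verify it. Add unstimulated and drugs-only wells, confirm that controls respond clearly to drugs alone, and subtract that response from the combined one. A contact defect should selectively remove the difference. Then count conjugates, and assess ICAM-1 adhesion and pulling separately, since binding can recover without force.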